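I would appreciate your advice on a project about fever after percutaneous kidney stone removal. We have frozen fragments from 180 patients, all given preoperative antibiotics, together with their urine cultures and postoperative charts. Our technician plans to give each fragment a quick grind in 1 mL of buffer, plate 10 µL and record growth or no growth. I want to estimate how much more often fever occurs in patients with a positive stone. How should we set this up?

Settle how the stones are broken up before thawing them, because that helps decide who lands in your positive group. One colony from 10 µL represents 100 CFU/mL, and stones from treated patients can sit close to that limit. A quick grind probably leaves organisms trapped in chunks and may miss roughly a quarter of positive stones. Those patients would be counted as negative, which could distort your comparison. A single short cycle of bead beating appears to release more organisms than it kills, so use it for everyone.

1. Use spare fragments to find the shortest run that gives a slurry, starting from 15 seconds at about 8,000 rpm.
2. Weigh each study fragment into a reinforced tube with metal beads and 1 mL of sterile 30% glycerol in phosphate-buffered saline. Beat it once, and process blanks alongside.
3. Spread 10 µL each on blood and MacConkey agar. Incubate for 48–72 hours at 37°C in 5% carbon dioxide.
4. Have someone who has not seen the charts identify all growth, however sparse. Record colonies × 100 as CFU/mL.
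5. Compare isolates with the blanks and the patient's urine. The same species in urine supports true recovery, whereas an unmatched environmental organism is suspect.
6. Divide the fever risk in positive patients by that in negative patients, and give a confidence interval. Also report the risks separately for no growth, 100–1,000 CFU/mL and heavier growth.

That last breakdown matters because nobody yet knows whether the extra detections predict postoperative infection. The size of the recovery gain is also uncertain, and thorough grinding might narrow it. You can check by randomizing equal-mass portions of your larger stones to each method and applying the exact McNemar test. Finally, describe negatives as having no growth detected, since these plates miss anaerobes and some fastidious organisms.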